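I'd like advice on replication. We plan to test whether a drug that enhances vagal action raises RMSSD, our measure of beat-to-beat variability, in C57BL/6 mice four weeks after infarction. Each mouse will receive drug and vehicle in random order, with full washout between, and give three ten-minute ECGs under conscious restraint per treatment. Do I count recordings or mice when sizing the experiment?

Your setup resembles one in which a low starting value hides an effect. Restrained C57BL/6 mice can have so little variability, probably from sympathetic predominance, that infarction hardly lowers it. C57BL/6 × 129 F1 hybrids can start three to four times higher and fall by 60–80%, though about half are lost after infarction. Experience differs across labs, so check baselines on your own rig if you ever study that fall.

That trap requires an effect that pushes downwards, however. You're testing for a rise, which a lower limit doesn't obstruct, so keep your C57BL/6 mice.

Count animals. Average the three recordings for each treatment, and analyse each mouse's drug-minus-vehicle difference. Size the experiment from the spread of those differences and the smallest increase worth finding, then add your normal allowance for surgical deaths.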